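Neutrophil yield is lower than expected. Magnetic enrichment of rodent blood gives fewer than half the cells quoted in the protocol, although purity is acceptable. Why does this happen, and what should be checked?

Most likely the blood contains fewer neutrophils than the protocol assumes, or cells are being lost during lysis and washing. Acceptable purity suggests the selection is removing other cells, but it may be removing neutrophils too.

To distinguish these, count neutrophils in whole blood, after lysis and in both magnetic fractions. Use counting beads with CD11b and Ly6G for mice, or RP-1 for rats. Then address the step responsible:

1. The starting count may be low. Healthy mice have roughly 0.5 to 1 million neutrophils per mL, and young, female or very cleanly housed animals can have fewer. Check that the quoted yield refers to blood from your species, since marrow gives far more. If you recover around half the input, the prep is reasonable and you need more blood.
2. Lysis and washes may be losing cells. Time the lysis exactly, spin at 300 to 400 g for 5 to 10 minutes in polypropylene, and leave a little liquid over the pellet, which is easily aspirated.
3. Small clots may be trapping cells. Preload syringes with EDTA for about 5 mM final, mix immediately and inspect each sample before pooling.
4. Neutrophils may be staying with the beads during negative selection. Excess reagent, long incubations and clumping all encourage this. Follow the specified cell concentration and timings, process promptly, and use calcium-free, magnesium-free buffer with 2% serum and 1 mM EDTA, or the kit's equivalent.
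5. Collection may be incomplete. Pour off in one smooth movement or complete all column washes. Resuspending the retained fraction and separating again can recover more, but check its purity before pooling.
6. Mouse neutrophils often carry bound platelets, and these aggregates are probably discarded during negative selection. Check CD41 on Ly6G-positive cells before and after separation. If many aggregates are being lost and you don't need them or the platelets, consider depleting donor platelets with anti-GPIbα before bleeding, with ethics approval. The gain may depend on your kit, so compare recovery, activation and function against isotype-treated donors.

If recovery is good and numbers still fall short, scale down the assay or pool more donors. Where circulating cells aren't essential, marrow provides several million neutrophils per mouse, although their maturity is more mixed.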